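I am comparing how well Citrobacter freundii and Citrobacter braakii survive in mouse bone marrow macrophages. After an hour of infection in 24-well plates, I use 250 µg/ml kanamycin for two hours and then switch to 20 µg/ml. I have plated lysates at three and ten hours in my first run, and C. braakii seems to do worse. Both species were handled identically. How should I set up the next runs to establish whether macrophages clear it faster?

Your final counts reflect bacterial multiplication, macrophage killing, and any action of kanamycin carried into the cells with ingested fluid. Over seven hours, even 20 µg/ml can lower recovery despite doing little in medium alone. If C. braakii is more sensitive, that could explain the whole gap.

Build the repeats around removing kanamycin at hour three. First establish, from killing time courses, the lowest dose that sterilizes both species in your medium within two hours. Infect at about one bacterium per cell, wash, and apply it. Then rinse each well three times with 1 ml of warm drug-free medium, collect baseline lysates, and add 500 µl of completely antibiotic-free medium to the remaining wells.

Spread supernatant on agar at hours three, six, eight, and ten. Its bacteria should be few compared with the lysate's. If they are plentiful, refresh the medium periodically or end sooner. Finally, examine the monolayer, wash, lyse, and divide final counts by baseline counts.

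The effect needs measuring for your species, so include some wells with 20 µg/ml. Distrust a disadvantage confined to those wells and the more sensitive species.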